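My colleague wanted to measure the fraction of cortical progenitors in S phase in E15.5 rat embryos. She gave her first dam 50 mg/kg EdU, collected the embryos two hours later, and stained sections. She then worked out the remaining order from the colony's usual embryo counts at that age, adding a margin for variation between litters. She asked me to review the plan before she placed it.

Check the interval between injection and collection, which here is two hours. A single EdU dose above about 25 mg/kg can shrink rat litters when pregnancy continues to term, because damage develops over subsequent cell divisions. Her embryos are fixed long before that process could appreciably change their number. The colony's embryo counts are therefore the right basis for the order, and yield gives her no reason to alter the dose. She should keep 50 mg/kg and her usual margin, and order as planned.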